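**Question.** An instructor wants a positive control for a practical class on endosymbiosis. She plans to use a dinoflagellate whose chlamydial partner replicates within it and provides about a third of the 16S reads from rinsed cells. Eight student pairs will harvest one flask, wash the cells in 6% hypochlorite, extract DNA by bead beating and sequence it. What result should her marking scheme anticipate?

**Model answer.** The exercise relies on an enclosed target becoming more prominent once its surroundings are cleared away. That expectation holds when the enclosure really protects it and most of the target is enclosed. If protection is partial, or much of the starting signal comes from outside, the target can become less prominent instead.

The algal cell is the enclosure here, but replicating inside it does not guarantee either condition. A scheme demanding enrichment could penalise correct work, and students seeing a decline might decide that the partner merely sticks to the wall.

She should allow for a steep decline, even to under 5% of reads. That figure cannot be deduced from first principles, and may not hold for every culture, but a chlamydial symbiont of a dinoflagellate can behave this way. Hypochlorite may damage DNA within the host, or an extracellular infectious stage may outnumber the internal one. Matching results from all eight pairs would exclude neither explanation.

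Full marks should go to students who quote the rinsed and bleached percentages, offer both explanations alongside simple surface attachment, and conclude "closely associated, location unresolved by these data". To demonstrate residence, she should supply confocal stacks of cells labelled by taxon-specific fluorescence in situ hybridization, with orthogonal views and an antisense control.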